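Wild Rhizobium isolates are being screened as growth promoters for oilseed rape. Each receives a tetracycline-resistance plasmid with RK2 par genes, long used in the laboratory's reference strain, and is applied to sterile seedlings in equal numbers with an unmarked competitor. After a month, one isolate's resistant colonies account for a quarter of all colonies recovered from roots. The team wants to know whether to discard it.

**1. Does this establish poor colonisation?**

No. Some wild isolates shed even par-stabilised plasmids. An equal competitor with half retention would give this same result.

**2. What should be measured first?**

Grow each isolate alone on seedlings for a month without antibiotic. Plate nonselectively and patch at least 100 colonies onto tetracycline. The proportion growing is the retention, r.

**3. What if retention is incomplete?**

Identify the mixture's sensitive colonies by strain-specific PCR and recalculate the shares. Otherwise, approximate the isolate's count as resistant colonies divided by r before obtaining the competitor by subtraction.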